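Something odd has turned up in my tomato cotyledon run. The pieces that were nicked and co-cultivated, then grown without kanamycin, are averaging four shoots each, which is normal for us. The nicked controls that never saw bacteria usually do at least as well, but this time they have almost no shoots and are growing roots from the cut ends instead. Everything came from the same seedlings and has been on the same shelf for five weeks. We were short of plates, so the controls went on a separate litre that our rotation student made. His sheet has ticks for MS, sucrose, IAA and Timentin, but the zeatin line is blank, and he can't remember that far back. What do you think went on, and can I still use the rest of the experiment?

The control medium almost certainly had no zeatin. With IAA and no cytokinin, tomato cotyledons make roots from the cut ends instead of shoots, which matches both your plates and the blank on the sheet.

The co-cultivated pieces were on a different batch and are regenerating normally, so carry on with them. You've only lost the comparison showing how much co-cultivation affected regeneration. As there was no kanamycin, expect many shoots to be untransformed, and screen by reporter or PCR before counting them as lines.

- Discard what remains of that litre, check whether anyone else used it, and record the controls as a suspected medium error.
- If you want confirmation, save a few of those plates first and compare fresh cotyledons on them and on complete medium with your usual zeatin, typically 1 to 2 mg/L. You should see roots versus shoot buds in two to three weeks.
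- If you need the comparison for a figure, repeat both treatments together on one batch. Moving the old controls onto zeatin might give some shoots, but after five weeks they wouldn't be a valid control.

When you next need two batches, spread every treatment across both. It also helps to have people write down the volume of each hormone as it goes in, since additions after autoclaving are easily missed.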